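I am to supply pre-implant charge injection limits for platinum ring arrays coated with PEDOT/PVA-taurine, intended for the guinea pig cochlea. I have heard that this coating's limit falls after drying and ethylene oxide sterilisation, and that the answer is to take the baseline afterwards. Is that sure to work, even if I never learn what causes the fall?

For a saline baseline, yes. Whatever causes the fall, the later reading describes the array I will implant. I need to sterilise, aerate and soak for 24 hours in buffered saline, then increase balanced biphasic pulses until the end-of-cathodic-phase voltage, minus access voltage, reaches −0.6 V against Ag/AgCl. Current times phase width over geometric area gives my limit.

This won't restore what was lost or establish what is safe in a cochlea. I will use the sterilised, rehydrated baseline and check polarisation again once the arrays are implanted.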